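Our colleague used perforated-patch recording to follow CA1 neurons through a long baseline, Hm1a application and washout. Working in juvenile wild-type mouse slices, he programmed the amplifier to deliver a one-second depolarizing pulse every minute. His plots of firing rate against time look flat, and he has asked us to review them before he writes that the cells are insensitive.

Calling these cells insensitive could mistake an assay's blind spot for a lack of effect. A perforated patch still injects current at the soma, probably bypassing dendritic amplification of synaptic input.

He should instead shock the Schaffer collaterals, set each cell to fire on roughly half the trials, and keep that strength throughout Hm1a application. A few millivolts then decide whether a spike occurs. Compared with time-matched vehicle, single-shock spike probability should climb in both oriens interneurons and pyramidal cells, with no need to block inhibition.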